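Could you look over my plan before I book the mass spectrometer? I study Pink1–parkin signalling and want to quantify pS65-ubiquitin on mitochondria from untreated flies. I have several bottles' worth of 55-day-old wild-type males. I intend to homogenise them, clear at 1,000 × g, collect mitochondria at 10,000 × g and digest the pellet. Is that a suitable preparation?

Yes, go ahead with the mitochondrial pellet. I would advise differently for untreated parkin nulls. Their pS65-ubiquitin builds up on enlarged, disrupted mitochondria that probably go astray during differential spins, so their accumulation has to be measured in whole-fly detergent lysate. Your animals are aged wild types, and mitochondrial fractions work for mass spectrometry of those.

Divide the flies into independent biological replicates and homogenise them in cold, detergent-free isolation buffer containing protease, phosphatase and deubiquitinase inhibitors. Run your two spins as planned, keeping the timing and number of strokes consistent. Solubilise the pellets, assay the protein and digest equal amounts.

The modified peptide is scarce, so agree on the input with your facility beforehand and include phosphopeptide enrichment for sensitivity. If you want absolute amounts, add an isotope-labelled reference peptide before that enrichment. Report the result per milligram of mitochondrial protein.

Should you later add a young comparison group, collect enough flies for milligrams of mitochondria, because young wild types carry only traces.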